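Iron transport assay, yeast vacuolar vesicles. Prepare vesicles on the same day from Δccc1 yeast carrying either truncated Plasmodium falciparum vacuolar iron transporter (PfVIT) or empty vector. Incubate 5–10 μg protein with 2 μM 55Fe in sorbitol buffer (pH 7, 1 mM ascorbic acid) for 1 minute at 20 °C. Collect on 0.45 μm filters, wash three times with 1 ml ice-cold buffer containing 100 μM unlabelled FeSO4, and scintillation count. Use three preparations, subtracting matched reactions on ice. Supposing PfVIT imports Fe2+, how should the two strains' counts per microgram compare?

Let's split the counts on each filter into iron inside vesicles, iron on their surfaces and iron stuck to the filter. Both strains lack Ccc1, the main vacuolar iron importer, so we start with little endogenous uptake. Ascorbate keeps the label largely ferrous during our one-minute incubation.

Could surface binding pass for transport? Our washes contain unlabelled iron at fifty times the labelling concentration, which should displace much of the exposed label, and the ice subtraction removes most of the remaining background. Binding that increases with temperature would survive that subtraction, but it should be similar in the vector vesicles. To fool us, the PfVIT membranes would need extra binding that is both temperature-dependent and wash-resistant. The protein itself offers few sites: if it were roughly 1% of a 10 μg sample, we would have only about 3 pmol, with exposed sites open to exchange. That could matter for a tiny signal, but is unlikely to explain substantial accumulation.

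We should also ask whether a microgram means the same thing in both preparations. Expressing a membrane protein could alter purity, sealing or the residual proton gradient available for Fe2+/H+ exchange, and the ice blanks would not correct that. However, we are preparing the same parent strain in parallel, and modest differences would only rescale a small background. With no ATP to maintain the gradient, uptake may level off early, but a one-minute measurement with an inward iron gradient does not require sustained pumping.

So we expect clearly higher ice-subtracted counts per microgram in PfVIT vesicles, with the empty vector low but not necessarily zero. We cannot predict the fold difference from these details. If we want direct confirmation that the iron is inside, a divalent-cation ionophore plus EDTA should release the extra counts, while EDTA alone should leave most of them in place.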